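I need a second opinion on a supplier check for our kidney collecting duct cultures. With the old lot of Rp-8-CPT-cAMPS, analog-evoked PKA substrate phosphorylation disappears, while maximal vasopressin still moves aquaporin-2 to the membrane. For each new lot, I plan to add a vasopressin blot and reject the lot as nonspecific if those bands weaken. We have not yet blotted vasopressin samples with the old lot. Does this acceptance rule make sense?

Change the expected vasopressin result to a partial loss of bands, or you risk rejecting good antagonist. Your rule assumes that phosphorylation shares the reserve of aquaporin trafficking. Trafficking may be satisfied by a small, saturated PKA pool, whereas a lysate reports many pools, including ones the antagonist can inhibit.

Set the acceptance range using your old lot. Find an analog dose that matches vasopressin on the blot, then run basal, analog and vasopressin samples with and without antagonist. For each stimulus, divide the rise above basal with antagonist by the rise without it, and subtract that ratio from one. Repeat in independent cultures, and require new lots to give comparable inhibition when run alongside.

For a functional check, titrate vasopressin and record both maximal trafficking and the EC50. A working lot may shift the curve rightward a few fold while leaving its top unchanged.

Support for this pattern is narrow and comes from vascular muscle, so take your numerical limits from your own kidney cultures.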